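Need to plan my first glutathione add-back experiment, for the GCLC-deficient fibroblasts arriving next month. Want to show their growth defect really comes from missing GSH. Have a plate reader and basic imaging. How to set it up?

I'd use glutathione monoethyl ester, which generally enters cells better than plain GSH. Delivery can fail, so show that it restores both intracellular GSH and growth. Ask the supplier now whether the cells need a maintenance supplement, and freeze stocks before withdrawing it.

Seed deficient and matched control fibroblasts at about 2,000 cells per well in 96-well plates. The next day, give triplicate wells 0, 0.5, 1, 2 or 5 mM ester. Make it fresh, check the pH and replace it daily, changing the medium on untreated wells too. Count Hoechst-stained nuclei on separate plates at days 0, 2 and 4, since thiols can distort MTT and resazurin readings. Run three independent experiments.

In parallel wells, measure GSH at 4 and 24 hours with a luminescent or DTNB recycling kit, normalised to cell number. Wash thoroughly first, because leftover supplement can masquerade as uptake.

Include 1 mM N-acetylcysteine, which supplies cysteine but cannot bypass GCLC, although it may raise GSH if some enzyme activity remains. A 1 µM ferrostatin-1 arm will show how much of the defect is ferroptosis.

You want GSH and growth to recover together, with little effect on control cells. If the ester delivers poorly or proves toxic, re-express wild-type GCLC alongside an empty vector control. Fresh 3 mM reduced GSH plus 100 µM β-mercaptoethanol may keep the cells going meanwhile, but test it first, as results vary between labs and the recipe is for pancreatic cancer cells. It can support growth without restoring intracellular GSH, so it wouldn't prove your point. While you wait, rehearse on normal fibroblasts depleted with 100 µM buthionine sulfoximine.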